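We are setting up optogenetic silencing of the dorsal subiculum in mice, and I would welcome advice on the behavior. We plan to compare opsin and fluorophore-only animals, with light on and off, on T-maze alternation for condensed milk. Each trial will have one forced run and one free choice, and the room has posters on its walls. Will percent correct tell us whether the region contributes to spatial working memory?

It might, but a normal score would be weak grounds for dismissing the region. In rats, chemogenetic inhibition there leaves standard alternation without a clear impairment, yet lowers accuracy when the maze is turned between runs. Inhibited rats may lean on the arms' own features when these stay put, or turning may just make the task more demanding. Mice under optogenetic silencing will not necessarily show the same pattern, so compare the versions before committing.

1. Mount a cross maze on a turntable and block one arm to make a T. Keep the posters visible and fixed.
2. Practice the transfer with tethered mice. Choose a delay long enough to turn the maze, and use that delay and the same handling on every trial.
3. Pretrain both groups on both versions. A rat schedule of eight trials daily, for at least 12 standard days and four rotation days, is a starting point to adjust for your mice.
4. On a rotated trial, release the mouse from the south and force it east or west for milk. Lift it out and turn the maze 90° or 180°, clockwise or counterclockwise, with neither angle nor direction predictable.
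5. Shut the arm now pointing north and release from the one pointing south. Reward the room location opposite the sample, regardless of which arm has moved there.
6. Interleave standard and rotated sessions, counterbalancing task order and light order in both groups.
7. Test virus by light within each version. Claim a rotation-specific deficit only with a three-way interaction involving task, and use Bayes factors to judge whether a null result supports spared performance.

Then choose the task for your main cohort. If the standard version shows the deficit just as plainly, use it alone. If rotation magnifies the deficit and control mice remain well above 50%, keep rotation.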